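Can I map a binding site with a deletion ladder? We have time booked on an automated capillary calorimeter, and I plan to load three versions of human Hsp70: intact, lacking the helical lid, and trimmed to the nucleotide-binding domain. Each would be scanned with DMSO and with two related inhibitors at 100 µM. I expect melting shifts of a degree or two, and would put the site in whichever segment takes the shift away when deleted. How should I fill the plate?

Leave room for a detergent at every rung of the ladder. In calorimetry, 100 µM CHAPS stabilizes intact human Hsp70 by a degree or two and does not shift the nucleotide-binding domain. Your rule would therefore award a binding site to an ordinary detergent. Extra deletions tell you more precisely where a shift disappears, but they cannot show that a pocket is there. Labs differ in what they see, so get CHAPS values for all three of your constructs.

Give each construct five conditions in triplicate: vehicle, each of the two inhibitors, CHAPS, and a known ligand such as ADP. That makes 45 sample scans. Use 7.5 µM protein and 100 µM additive, with the same buffer and 1% DMSO throughout. If you change the inhibitor concentration, change CHAPS with it.

Subtract each construct's mean vehicle melting temperature from its other values, then plot the shifts along the ladder. Where an inhibitor's profile follows that of CHAPS, mark its site as unresolved, but keep the inhibitor, because a weak, real site could look like that. Where CHAPS is flat or goes the opposite way, keep the segment as a candidate.

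Then take both inhibitors to surface plasmon resonance, whatever their profiles. Run a twofold series down from 200 µM, if they dissolve that well, over each construct, and confirm with the known ligand that the surfaces are active. You want a plateau at or below the one-site limit, which is immobilized protein response × inhibitor molecular weight ÷ construct molecular weight. Titration calorimetry corrected for dilution heats is an alternative.

If saturable binding is present with a segment and lost without it, focus your mapping on that segment. If nothing saturates, you cannot yet separate weak binding from nonspecific sticking, so seek a structure before naming a site.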